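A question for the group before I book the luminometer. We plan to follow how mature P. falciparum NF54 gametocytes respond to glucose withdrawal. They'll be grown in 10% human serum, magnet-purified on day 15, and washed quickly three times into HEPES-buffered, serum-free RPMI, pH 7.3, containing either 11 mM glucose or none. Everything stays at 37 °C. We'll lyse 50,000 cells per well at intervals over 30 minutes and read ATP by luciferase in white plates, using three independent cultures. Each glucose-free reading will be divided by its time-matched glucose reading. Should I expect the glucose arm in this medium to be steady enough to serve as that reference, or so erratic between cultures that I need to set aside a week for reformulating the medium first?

The cells first have to get from serum through the magnet without becoming something else, and mature gametocytes can turn into gametes. The triggers are cooling, alkaline pH and xanthurenic acid, though, and you are holding 37 °C at pH 7.3, with HEPES limiting drift in room air. Uninfected red cells could bring their own ATP, but the magnet removes most of them. Pigmented asexual stages can be retained, although they are usually scarce by day 15 and would mainly shift a culture's starting level.

The washes then remove serum lipids and protein. That matters for development over days, but ATP over half an hour depends on fuel and intact membranes, and isotonic RPMI with 11 mM glucose should support both. So few cells cannot appreciably deplete that glucose or acidify the buffer. Without protein, some may stick to plastic or be lost with the supernatant, but a fixed loss changes the height of the trace without making it erratic.

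At lysis, released ATP could be consumed by enzymes, and hemozoin could absorb some of the light. Standard ATP lysis reagents suppress the former, and both arms carry the same pigment. Dividing within each culture cancels such shared factors, including differences in ATP per cell between your three cultures.

The one step that treats the arms differently is the washing itself, because withdrawal begins with the first glucose-free wash. ATP could already be falling at your first reading, so count time from that wash. This affects the early part of your depletion curve, but gives no reason to distrust the reference.

I expect the glucose arm to be steady enough, perhaps with modest drift and different absolute levels between cultures, and I am fairly confident of that. Book the luminometer and use the medium as planned, without reserving a week for reformulation.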